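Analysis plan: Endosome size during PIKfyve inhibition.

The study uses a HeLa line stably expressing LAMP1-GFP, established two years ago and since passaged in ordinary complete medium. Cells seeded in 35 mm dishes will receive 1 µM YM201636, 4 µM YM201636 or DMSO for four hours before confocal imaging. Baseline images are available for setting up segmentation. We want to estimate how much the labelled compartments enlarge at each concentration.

Dosing will use a single medium change. YM201636 has been observed to precipitate with transfection reagents, which is why recently transfected cultures are washed at least three times before receiving it. This line was established two years ago and has grown in ordinary medium since, so there is no reagent to remove and extra washes are unnecessary.

1. We will fix the segmentation settings on the baseline images, confirm on a separate treated pilot dish that they capture enlarged rings, and leave them unchanged thereafter.
2. On each of four separate days, we will seed dishes at equal density and assign them randomly to the three conditions.
3. We will dilute the inhibitor in warm complete medium, matching the final DMSO concentration across conditions.
4. We will aspirate each dish once, add 2 mL of treatment medium, and incubate for four hours. Start times will be staggered so that exposure is equal at imaging.
5. We will acquire fields at preset positions with constant microscope settings. An analyst blind to treatment will exclude dead cells, dividing cells and cells cut by the image border.
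6. We will calculate the median compartment diameter for each cell and average these values within each dish. Cells in one dish will not count as independent replicates.
7. For each day and concentration, we will calculate the logarithm of the treated value divided by that day's vehicle value. We will average these log ratios, form a 95% t interval across days, and back-transform to report fold enlargement.
8. We will plot every day's values and report compartment number per cell as a secondary outcome.

Differences from vehicle will be read as the effect of YM201636 at the stated concentrations, and the two concentrations will be compared using the same pairing by day.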